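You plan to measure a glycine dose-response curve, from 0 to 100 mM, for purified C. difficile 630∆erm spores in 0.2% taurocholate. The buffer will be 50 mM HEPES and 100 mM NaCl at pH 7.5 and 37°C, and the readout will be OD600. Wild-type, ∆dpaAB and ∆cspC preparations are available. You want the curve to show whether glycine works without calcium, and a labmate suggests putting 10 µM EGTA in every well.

These spores germinate in taurocholate and glycine without added calcium, even without their calcium dipicolinate store, yet EGTA inhibits them at just 2–10 µM.

**1. Should every well contain EGTA?**

No. Chelation disrupts all processes that use trace calcium, so a flattened curve could not show that calcium is a required co-germinant. Use ordinary buffer, labeled "no added calcium," and store-free ∆dpaAB spores, because wild-type spores release calcium that stimulates their neighbors.

**2. Would a flat trace at 20 mM glycine mean calcium is needed?**

No. Even at 50 mM, expect only a 10–15% fall in an hour, and less glycine can hide the response. Account for settling with nongerminating ∆cspC spores, and confirm weak responses by SleC cleavage or time-lapse microscopy.

**3. Where does EGTA belong?**

It belongs in separate wells at 50 mM glycine. Find the lowest dose that largely blocks germination, then compare no addition, EGTA, equimolar CaCl2, and both. Report that as a test for a trace metal requirement, and present the curve as germination without added or stored calcium.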